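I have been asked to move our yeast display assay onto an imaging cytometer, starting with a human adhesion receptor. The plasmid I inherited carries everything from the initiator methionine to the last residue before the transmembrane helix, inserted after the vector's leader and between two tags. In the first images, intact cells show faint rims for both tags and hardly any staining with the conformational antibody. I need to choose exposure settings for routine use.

Longer exposures can wait, because this insert may barely reach the surface. It retains its native signal peptide and may end in hydrophobic residues beyond the fold. Either can dim both tags and nearly erase conformational binding, probably through intracellular retention. I will build versions lacking each segment and both, preserving the fold and epitopes. Using exposures set on a well-displayed control, I will divide each geometric mean by the fully trimmed version's across three independent inductions. The effect is documented for one protein, so I must measure it here before blaming folding.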